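In soluble HIV envelope (Env) trimers of the heat-stable BG505 strain, the carbomer-lecithin adjuvant Adjuplex, at about 20% by volume, eliminates detectable antibody binding to the apex and receptor-binding site within three days at 37°C. The trimer band on native gels also disappears within five days. The same protein keeps nearly all its binding for a week in warm saline, so predictions from buffer stability or melting temperature miss this loss.

The adjuvant causes the loss, but the mechanism is unknown. The protein may break down, or it may aggregate.

Prefer the saponin adjuvant ISCOMATRIX, in which BG505 keeps about half its binding after a week. Switching is only a partial fix, and less stable JRFL and 16055 trimers decline fairly quickly in both adjuvants. Adjuvant-free handling for a week is fine in phosphate-buffered saline at 4°C for all three strains, and at 37°C for BG505.

The effect isn't established for other antigens, adjuvant products, doses or cold-stored mixtures, so check those. Whether Adjuplex's effect weakens immunization isn't established either.

To check a formulation:

1. Hold the protein at 37°C in buffer and in your actual formulation. Sample just after mixing and on days 1, 3 and 7.
2. Run a native gel and measure binding by three antibodies: one for the trimer apex, one for the receptor-binding site and one for open forms. For Env, PGT145, VRC01 and F105 work. Use biolayer interferometry, since coating trimers directly onto plates opens them.
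3. For the first two, calculate retention as 100 × response / that preparation's adjuvant-free starting response, within the assay's linear range. Never normalize one to the other, which hides shared loss. Report open-form binding directly. It can stay absent while trimer disappears, so it cannot establish integrity.

If both conditions hold steady, proceed. If binding drops immediately but the gel is unchanged, check for assay interference by diluting both samples equally and retesting. If binding and the trimer band fade, or open forms increase, cross-link the protein. For other antigens, cross-linking is only the first thing to try.

Treat 0.5 mg/mL trimer with 5 mM glutaraldehyde for five minutes at room temperature, then quench with 50 mM glycine, pH 7.5. Remove open forms on an F105 affinity column and repurify by size exclusion. This keeps BG505 and even low-melting JRFL trimers stable for a week at 37°C in either adjuvant. Cross-linking can reduce binding at the apex and other sites, so recheck the antibodies you care about.

Repeat the time course with treated and untreated protein side by side, and choose the formulation that keeps both the trimer band and the binding you need.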